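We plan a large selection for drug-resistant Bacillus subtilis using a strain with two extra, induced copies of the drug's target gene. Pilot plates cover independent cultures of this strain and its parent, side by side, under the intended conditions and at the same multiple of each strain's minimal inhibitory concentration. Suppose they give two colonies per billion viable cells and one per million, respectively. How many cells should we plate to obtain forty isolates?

Resistant colonies per viable cell, compared with the parent, show whether extra copies mask mutations. Masking fails for acyldepsipeptides in an engineered B. subtilis strain with added clpP, where one mutated copy suffices and the frequency stays near the single-copy value. Here, the matched pilot shows a 500-fold reduction, which demonstrates masking for this strain and drug. The measured frequency is therefore the right basis: 40 divided by 2 × 10⁻⁹ gives 2 × 10¹⁰ cells. We will plate that total across independent cultures under the pilot conditions and characterise the isolates as usual.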